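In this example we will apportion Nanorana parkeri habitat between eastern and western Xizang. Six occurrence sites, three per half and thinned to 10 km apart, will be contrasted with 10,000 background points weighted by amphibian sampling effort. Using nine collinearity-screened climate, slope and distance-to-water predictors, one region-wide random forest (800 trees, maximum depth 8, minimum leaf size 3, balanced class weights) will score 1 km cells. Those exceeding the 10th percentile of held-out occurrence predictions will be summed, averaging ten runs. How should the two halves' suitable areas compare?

Balancing six occurrences against 10,000 background points gives each occurrence the weight of roughly 1,700 background points, but adds no environmental coverage. After one site is held out, each bootstrap contains only about three distinct occurrences. Eight splits can readily enclose these in tiny leaves, and a minimum leaf size of three permits one occurrence plus two background points. Such leaves score nearly one, while all others score zero.

Xizang covers roughly 1.2 million km², so each background point represents about 120 km² on average. A leaf holding 2–20 such points covers roughly 240–2,400 km², a minute share of the region. A held-out site will seldom fall in these leaves unless it closely resembles a training site, so its score will usually be near zero.

The threshold then breaks down. With at most six held-out sites, the 10th percentile is close to the minimum, probably zero or a few votes out of 800. Strictly exceeding zero admits any cell reached by a single tree, while including ties admits the whole region. Area is therefore governed by stray votes, and sparsely surveyed terrain may gain area simply because fewer background points constrain the leaves. Ten runs reuse the same six sites and cannot repair this. Another algorithm could readily change the areas severalfold, enough to reverse a modest regional difference.

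The two totals will not give a defensible habitat comparison, and three sites per half does not imply equal areas. The likely output is small high-scoring patches around training conditions, surrounded by a threshold-sensitive fringe that determines which half wins. Inspecting the thresholds and dropping each site in turn should expose this instability. Apportioning habitat needs dozens of well-spread records; meanwhile, a strongly regularized model with two or three predictors can guide surveys.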